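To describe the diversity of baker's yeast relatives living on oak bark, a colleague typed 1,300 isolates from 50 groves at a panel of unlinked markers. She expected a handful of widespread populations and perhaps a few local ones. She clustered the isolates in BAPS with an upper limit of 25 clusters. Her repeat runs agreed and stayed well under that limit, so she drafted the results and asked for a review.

Agreement does not settle this. The upper limit also determines how finely the search starts, so every repeat could lose the same small, faintly distinct populations. She should cluster the groves as units, keeping the data and model unchanged, and compare log marginal likelihoods. If the groves score higher, her search demonstrably missed a better arrangement of isolates. She should then increase the limit into the hundreds, or start from the grove partition if her software allows, until the isolate score at least equals the grove score and levels off.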